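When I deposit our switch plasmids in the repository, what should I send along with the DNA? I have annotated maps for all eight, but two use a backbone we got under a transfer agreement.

Send sequence files, growth details and enough operating information for a stranger to work each switch. Deposit the six unrestricted plasmids now, and hold the other two until your technology transfer office has checked the agreement, since these often prohibit passing on derivatives.

For each plasmid, I'd include the following:

1. Supply the full annotated sequence as a GenBank file, ideally confirmed by whole-plasmid sequencing of the very prep you send.
2. List the antibiotic and concentration, origin, copy number, recommended strain and growth temperature. Mention any instability or toxicity.
3. Write a short protocol covering inducer concentrations, pulse lengths, medium, resetting and host requirements, such as a lacI deletion.
4. Give typical on and off readings, switching efficiency and leak, and say which controls or partner plasmids are needed. For recombinase switches, state which orientation you are supplying.
5. Record where the backbone and parts came from, including any with their own license terms, as some fluorescent proteins have.
6. Add the biosafety level, a lasting contact and the paper or preprint to cite, using the same plasmid names throughout.

For the two restricted plasmids, send your office the agreement and maps, and have them request the provider's written permission if needed. Check whether the backbone is already in the repository, as that can make permission easier. If the provider refuses, move your inserts into a freely distributable backbone with a similar copy number and retest them, because switch thresholds can shift. Alternatively, publish your insert sequences and direct people to the provider for the backbone.

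Check the repository's preferred format before preparing anything, as some want bacterial stabs or plates. Start the institutional deposit agreement early, too, since signatures are often the slowest step. If the work is unpublished, you can usually get identifiers for the manuscript while delaying release.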